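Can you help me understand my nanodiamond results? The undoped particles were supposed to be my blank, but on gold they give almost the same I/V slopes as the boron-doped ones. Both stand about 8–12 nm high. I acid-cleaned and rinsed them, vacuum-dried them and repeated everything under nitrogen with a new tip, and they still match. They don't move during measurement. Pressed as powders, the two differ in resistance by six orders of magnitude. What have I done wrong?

Probably nothing is wrong with your preparation. My best bet is that leakage between tip and gold sets both slopes. Although tunnelling reaches only a nanometre or two, leakage can make insulators look conductive up to roughly 20 nm, even when dry. Its mechanism is uncertain and some setups leak over only a few nanometres, so measure your limit.

First take curves on particles, on adjacent gold and with the tip retracted, using the same settings.

- If particles match gold, the tip may be touching the substrate, which can happen without moving them. Use template-stripped gold, a sharp probe and a few nN, and locate particle centres with force-curve mapping.
- If those slopes also match your series resistor, or the current clips, the circuit is hiding any difference. Check with a known resistor and adjust the gain or resistance.
- If the slope survives full retraction, check the wiring and holder for stray current or pickup.

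Next, plot slope against measured height for silica and gold particles spanning about 5 to 50 nm. Interpret diamonds only above the height where silica falls to noise while gold stays high, which may require diamonds above about 30 nm or thick, continuous films. If silica is already silent at 8 to 12 nm, consider graphitic surface carbon, although your powder result argues against it. Air oxidation at about 425 °C for a few hours removes it.

For now, your curves establish neither conduction nor insulation, so trust the powder comparison as your better evidence that doping works.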